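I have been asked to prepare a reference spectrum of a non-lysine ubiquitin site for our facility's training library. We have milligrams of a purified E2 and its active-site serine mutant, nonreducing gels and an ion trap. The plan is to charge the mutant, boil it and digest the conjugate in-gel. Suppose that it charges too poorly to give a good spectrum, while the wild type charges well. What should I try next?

Why start with a mutant at all? It is a workaround, chosen because the natural signal is presumed not to last. But destroying much of something often leaves enough to detect. In ethanol-preserved milk, bacterial DNA might be expected to vanish during enzymatic removal of host DNA, yet enough can persist for sequencing, though nobody knows why.

My presumed casualty is the cysteine thioester, and I need only enough modified peptide for a convincing spectrum. I could waste weeks improving the mutant while ignoring a usable sample.

I will try the wild type, since diglycine on cysteine can survive boiling, SDS-PAGE and trypsin when the conjugate is abundant. I will charge it with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5, avoiding DTT and iodoacetamide. The cysteine should show +114.0429 Da only when ATP is included.

The mutant can run alongside. Its conjugate would be scarce, and even esters suffer from heat and overnight alkali, so I will denature it in SDS at room temperature. If its site stays missing, I will test whether three hours with Arg-C Ultra and Lys-C at pH 5 helps.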